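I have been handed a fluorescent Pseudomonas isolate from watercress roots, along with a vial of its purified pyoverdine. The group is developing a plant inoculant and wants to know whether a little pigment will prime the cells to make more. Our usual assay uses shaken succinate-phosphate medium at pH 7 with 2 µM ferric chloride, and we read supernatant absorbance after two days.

I need untreated cells that make almost no pigment, and our recipe is unlikely to provide them. Ferric chloride can leave them iron-limited and producing heavily. Added pyoverdine would then deliver iron and could look inhibitory even if it is an inducer. Fresh ferrous sulfate at the same 2 µM can keep synthesis off for two days, despite aeration and without a chelator.

I will put 0, 1 or 10 µM pyoverdine into iron-free medium first, so it can catch the iron before precipitation. Then I will dissolve 27.8 mg FeSO₄·7H₂O in 100 mL water, filter at 0.2 µm and immediately add 2 mL per liter. Ferric flasks will run alongside. After light inoculation and two days of shaking, net synthesis in µM is supernatant A400/0.019 minus the dose, using a 1 cm path.

The evidence for this comes from one P. putida strain, so I must confirm that my undosed ferrous cultures grow with hardly any pigment. Otherwise, I will titrate iron to the lowest repressing level before judging priming.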